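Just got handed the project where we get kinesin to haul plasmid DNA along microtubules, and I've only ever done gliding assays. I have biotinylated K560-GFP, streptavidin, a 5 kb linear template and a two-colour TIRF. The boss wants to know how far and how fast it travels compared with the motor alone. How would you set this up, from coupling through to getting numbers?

I'd put one biotin on the DNA, link it to kinesin through streptavidin, and track both colours on immobilised microtubules. Expect the motor alone to travel about 1 µm at 600 to 800 nm/s. One motor carrying DNA should be just as fast, since drag is negligible, but may go roughly 1.5 times as far. The likely reason is that long DNA diffuses slowly, giving a detached motor time to rebind unseen and merging consecutive runs. That factor is uncertain, so choose microtubule lengths and illumination that allow for a doubled mean.

Amplify your template with one 5′ biotin primer and one 5′ Cy5 or ATTO 647N primer, then gel-purify it. For 5 kb, 10 nM is about 33 ng/µl. Incubate the DNA with a 20-fold excess of streptavidin for 15 minutes, then remove free streptavidin by gel filtration on a resin such as S-400. Mix about 10 nM DNA with 2 to 5 nM motor for 15 minutes on ice. Keeping DNA in excess favours single motors.

Unlike in gliding, the microtubules must stick and the motors mustn't. Attach taxol-stabilised microtubules with anti-tubulin antibody, because a biotin surface would capture your cargo, and block with Pluronic F-127 on silanised glass, then casein. Dilute complexes to 50 to 200 pM motor in BRB80 with 1 to 2 mM MgATP, 10 µM taxol, 0.5 mg/ml casein, an oxygen scavenger and Trolox. Try BRB12 if landings are rare, using it for every condition. Record both channels at 5 to 10 frames/s for two minutes per field.

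On the same day, run motor alone, motor with streptavidin, and motor with unbiotinylated DNA. These give your baseline and reveal crosslinking and nonspecific binding. Much longer runs with brighter GFP spots mean multiple motors, so lower the motor ratio. If runs lengthen at single-motor brightness, try shorter DNA or higher salt, which should shrink the ratio of cargo to bare run length if rebinding is responsible. If DNA never moves, check streptavidin binding with magnetic biotin beads.

Make kymographs in Fiji and collect about 200 runs per condition on each of three days, counting cargo runs only when both colours move together. The GFP-only runs in the same movies give you an internal control. Measure every condition in the GFP channel, taking speed from slopes and run length from an exponential fit above a fixed cutoff. Account for bleaching and microtubule ends, and report the variation between days.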